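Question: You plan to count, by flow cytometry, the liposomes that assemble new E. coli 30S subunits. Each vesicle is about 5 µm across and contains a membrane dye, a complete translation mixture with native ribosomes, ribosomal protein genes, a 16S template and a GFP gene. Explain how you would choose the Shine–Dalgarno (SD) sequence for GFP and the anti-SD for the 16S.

Model answer: Each compartment is scored for an activity that its original contents already possess. Unless the readout excludes those contents, compartments can score positive without making anything new. Native ribosomes reading the GFP message would thus exaggerate the count, while raising the threshold would lose weak true positives.

In bulk PURE reactions, leak from published orthogonal SDs varies between laboratories, from undetectable to around 10% of normal expression. In vesicles it is a possibility to be tested.

I would first encapsulate a published reporter without the 16S template, and compare it with normal-SD and no-reporter vesicles. If it leaked, I would try complementing both the standard strong SD and the anti-SD. This can give background leak, about 2%, in bulk. Orthogonality need only be one-sided, so new subunits may translate other genes. I would supply purified bS1, which this pair depends on, and repeat the vesicle test.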